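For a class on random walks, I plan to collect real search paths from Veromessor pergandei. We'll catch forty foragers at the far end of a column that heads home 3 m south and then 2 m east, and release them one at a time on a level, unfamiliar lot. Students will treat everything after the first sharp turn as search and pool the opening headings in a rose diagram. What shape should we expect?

A slope is the first thing most people would fear might skew the diagram, but your lot is level.

More relevant is that all your walkers share a history containing the same change of direction. Pooled headings spread evenly when individuals have no common preference. If each still has the same portion of a journey left to complete, they can all turn and still agree with one another.

Your ants have an eastward stretch outstanding when their southward run ends. So be ready for a lobe pointing roughly east, possibly a broad one, as the evidence comes from few colonies. Students would take it for a biased random search, when they had actually included part of the trip home.

After a bent route, this species' first sharp turn can be a move onto the following leg. It needs neither a chemical trail nor familiar surroundings, and the trigger is probably the ant's internal reckoning of position. Expect turns after something like 1.2–2.4 m on average, or 40–80% of the way to the bend, and don't let the class reject retracing because the distance is wrong.

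Film each ant for five minutes, and have students divide the paths wherever a turn exceeds 60° and lasts 20 cm. Draw separate roses for the first, second and third segments. For each, calculate Rayleigh's Z = nr², where n is the number of ants and r is the length of their mean heading vector. A Z above about 3 indicates a shared direction at the 5% level, which they can then compare with the two legs. Begin the random-walk exercise at the first segment with no shared direction, which may well be the third.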